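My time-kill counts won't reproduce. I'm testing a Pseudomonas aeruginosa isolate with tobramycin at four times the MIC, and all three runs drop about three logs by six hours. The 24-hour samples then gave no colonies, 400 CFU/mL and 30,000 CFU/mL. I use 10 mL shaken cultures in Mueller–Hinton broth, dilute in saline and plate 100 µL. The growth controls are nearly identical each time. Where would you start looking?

I'd start with the survivors, because this looks like variable regrowth after a reproducible kill. That is common with tobramycin and Pseudomonas, and a few cells at six hours can decide the 24-hour count.

1. The likeliest cause is chance survival of a less susceptible subpopulation, through adaptive resistance or mutation. Measure the MIC of the 24-hour colonies beside the parent, immediately and after three drug-free passages. A lasting rise of fourfold or more suggests mutants, while an unchanged or reverting MIC suggests adaptation or persistence. Standardise the inoculum at about 5 × 10⁵ CFU/mL from log phase, and compare your previous time-zero counts.

2. The effective exposure may differ between runs. Magnesium, calcium and pH alter tobramycin activity without affecting growth controls. Use one lot of cation-adjusted broth and single-use drug aliquots, and confirm the MIC in triplicate in that broth.

3. Cells may be sheltering in a ring of biofilm at the liquid line, then dropping back in. Look for a ring or clumps, use identical flasks and shaking speeds, and vortex samples before diluting.

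4. Plating may be hiding survivors. Drug carryover can suppress growth on undiluted plates, which shows as disproportionately high counts at the next dilution. Pellet 1 mL, wash it in saline and plate it all. Incubate for 48 hours to catch small-colony variants.

The quickest way to separate these is to run three flasks from one inoculum, sampling at 0, 6, 12 and 24 hours. If they diverge, suspect chance survival or wall growth. If they agree but differ between days, look at the broth, drug and inoculum.

If the scatter remains, plot five or six runs individually and report variable regrowth, adding an arm at eight times the MIC to see whether that suppresses it. Record the blank plate as below 10 CFU/mL, assuming you plated it undiluted.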